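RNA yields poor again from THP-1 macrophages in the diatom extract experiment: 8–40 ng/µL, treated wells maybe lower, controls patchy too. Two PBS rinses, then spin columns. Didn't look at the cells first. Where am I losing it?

You're probably losing cells before lysis, since patchy controls suggest loosely attached macrophages are leaving with the rinses. Look before and after rinsing a spare well.

- If cells wash off, skip the rinses, aspirate and add 350 µL lysis buffer directly.
- If controls are already sparse, use fresh PMA (50 ng/mL for 48 hours, then a day's rest), with a million cells per well in six-well plates.
- If only treated wells look poor, check viability against vehicle and lower the dose. For crude extract of dried diatoms, also try washing the powder twice in isotonic medium before disruption, since growth-medium residues may add toxicity.
- If the layer stays intact, scrape and homogenise thoroughly, confirm ethanol was added to the wash buffers, and pass the same 30 µL eluate through twice.

Extract a pellet of a million suspension cells alongside. If that also yields poorly, replace the kit or use TRIzol with glycogen.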